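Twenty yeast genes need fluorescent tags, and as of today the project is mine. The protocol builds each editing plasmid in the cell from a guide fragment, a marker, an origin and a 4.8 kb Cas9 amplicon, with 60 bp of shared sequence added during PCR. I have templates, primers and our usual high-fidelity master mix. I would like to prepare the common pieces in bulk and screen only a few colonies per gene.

Light screening works only if most transformants receive Cas9. At this length, an amplicon may come out with unfinished ends while looking full size. Without those ends it cannot recombine as designed, and I would be picking survivors carrying little more than marker and origin.

Before scaling up, I will purify a small batch of each piece, dilute it and attempt a second PCR with primers covering only the outermost 20 or so nucleotides. Reusing the tailed pair would regenerate the ends and falsely reassure me. Controls will be no DNA and, if obtainable, a correctly built plasmid.

Should a piece fail while the plasmid works, I will change enzyme, starting with PrimeSTAR GXL on the original template, and scale up only after it passes. I accept a few more potential errors and will sequence plasmids intended for reuse. Little is known about how widely this problem occurs, so my own test decides.

I will combine about 50 fmol of each component with 500–1000 ng of donor. Passing does not mean every molecule is complete, so I still expect unedited colonies and will genotype accordingly.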